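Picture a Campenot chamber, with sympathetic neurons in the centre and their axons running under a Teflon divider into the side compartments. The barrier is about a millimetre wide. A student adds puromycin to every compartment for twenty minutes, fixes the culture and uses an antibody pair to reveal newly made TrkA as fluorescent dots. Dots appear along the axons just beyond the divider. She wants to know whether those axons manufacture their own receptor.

Now, a millimetre sounds a long way, but divide it by twenty minutes. You get less than a micrometre per second, an ordinary speed for a vesicle. The divider separates the fluids while traffic inside the axons carries on. And cell bodies make so much protein that a little export could account for her dots.

She should therefore put puromycin only in the side compartments, keep their fluid level below the centre's, and fix immediately. Then she must look at the cell bodies. If they are labelled, isolation has failed.

In a second dish she labels only the centre, now at the lower level, for the same time. Somatic dots show that labelling worked, and axonal dots show what crosses. In a third, she blocks axonal translation before labelling the sides, which defines background.

She compares dots per tubulin-positive area, equally far from the divider, over several preparations. Side labelling should beat background, and ideally centre labelling too. Axonal siRNA for a day checks the dots' identity. Evidence on crossover is limited, so she must measure it for her own protein and chamber.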